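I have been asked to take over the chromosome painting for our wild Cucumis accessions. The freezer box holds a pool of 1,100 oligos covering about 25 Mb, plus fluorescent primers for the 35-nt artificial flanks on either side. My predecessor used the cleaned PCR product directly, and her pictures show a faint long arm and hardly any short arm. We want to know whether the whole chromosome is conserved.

If I scored these pictures now, I might call an arm diverged when it is merely underlabelled. Each strand carries just one dye, so I need labelled secondary oligos on the flanks.

My instinct is to order two. But this probe is double-stranded, and both strands land on the chromosome. One displays A and B, while the other displays their reverse complements. That makes four sites. With dual-labelled secondaries, filling all four allows five dyes per strand instead of three, although those are ceilings.

Won't the complements just bind each other? Some may, but the extra sites should still give a brighter paint. Making single strands by exonuclease is unlikely to improve on it.

I will therefore order four 33-mers, dropping the two bases beside the genomic insert, with my primer dye on both ends. I will denature 1 µL of a 10 µM premix with 1 µL of probe in 20 µL total, then hybridize overnight at 37°C.

Support for this is narrow, so I will image that short arm with zero, two and four secondaries at one exposure.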